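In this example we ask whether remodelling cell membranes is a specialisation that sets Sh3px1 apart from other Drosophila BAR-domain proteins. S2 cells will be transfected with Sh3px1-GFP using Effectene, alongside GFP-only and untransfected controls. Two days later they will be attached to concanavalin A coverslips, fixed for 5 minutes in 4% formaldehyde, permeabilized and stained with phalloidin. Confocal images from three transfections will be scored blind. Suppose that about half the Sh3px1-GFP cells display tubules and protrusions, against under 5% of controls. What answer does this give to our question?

Your comparison tests whether Sh3px1-GFP changes cell shape relative to GFP or no transfection. One possible worry is that S2 cells make such structures spontaneously, or in response to transfection and plating. That background would need to approach half the cells to explain your result, and your controls put it below 5%, so it can be dismissed.

The more serious issue is whether other BAR-domain proteins would do the same thing. Binding and bending membranes is the characteristic activity of this family, and over-expression commonly produces tubules, as with amphiphysin and Cip4, or protrusions, as with I-BAR proteins. Only a few relatives would need to behave similarly to undermine the claim that remodelling sets Sh3px1 apart, and that is likely. Neither control contains an over-expressed BAR protein, so you would get the same 50% against 5% whether Sh3px1 were unique or entirely typical. The particular combination of tubules and long protrusions might be more distinctive, but this design cannot show that either.

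The result therefore shows that over-expressed Sh3px1 remodels S2 cell membranes, but it does not answer whether this is a specialisation. From what is known of the family, the likeliest answer is that membrane remodelling is shared. To test for something distinctive, run a panel of Drosophila BAR proteins, such as Amphiphysin, Endophilin A, Cip4, Syndapin, Missing-in-metastasis and another BAR-containing sorting nexin, with the same tag and promoter. Compare cells at matched GFP intensity and score internal tubules separately from outward protrusions. Include isolated membrane-binding modules where a full-length protein appears inactive, since autoinhibition can hide the activity. You could claim a specialisation only if Sh3px1 differs from those relatives in the kind of structure it makes or the expression level it needs.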